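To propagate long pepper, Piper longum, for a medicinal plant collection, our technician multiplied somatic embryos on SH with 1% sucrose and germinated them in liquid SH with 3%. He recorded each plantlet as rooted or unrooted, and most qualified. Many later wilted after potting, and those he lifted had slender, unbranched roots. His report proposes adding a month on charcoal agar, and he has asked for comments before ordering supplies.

Test the conversion sugar before adding another stage. In the related black pepper, sucrose gives plenty of plantlets but poor taproots, and about half can be lost despite a charcoal passage. Glucose gives much stronger roots and far better establishment. Recording only the presence of a root misses that distinction.

That evidence is narrow and may not carry over to long pepper, since some species prefer sucrose or maltose. He therefore needs his own comparison.

He should leave multiplication alone and divide counted torpedo to cotyledonary embryos between hormone-free liquid SH containing 30 g/L glucose and the same medium containing 30 g/L sucrose, using three or more flasks apiece. After a medium change at 15 days, he should grade root thickness, branching and glassiness at about 30 days. Both groups should then go directly into equal parts sand and potting soil, under damp clear bags for 15 days, so that only the sugar differs.

The medium to adopt is the one with the higher product of conversion and survival fractions.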